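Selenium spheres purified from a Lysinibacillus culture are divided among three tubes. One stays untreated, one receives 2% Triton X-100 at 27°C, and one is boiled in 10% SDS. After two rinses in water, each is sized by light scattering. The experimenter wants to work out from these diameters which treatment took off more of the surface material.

Light scattering derives diameter from diffusion. Clusters diffuse slowly, and clustering probably depends more on which cap molecules leave than on how many. Diameter therefore cannot measure removal: Triton removes less of the lipid-rich cap, yet can aggregate particles more. SDS may leave size unchanged or increase it stepwise, inexplicably, even within one strain.

It follows that you need two measurements. Assay lipid, protein and carbohydrate per milligram of dry particles, calculating loss as 1 − treated/untreated. Separately, assess aggregation by sizing and electron microscopy. Laboratories disagree, so verify the ordering yourself.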